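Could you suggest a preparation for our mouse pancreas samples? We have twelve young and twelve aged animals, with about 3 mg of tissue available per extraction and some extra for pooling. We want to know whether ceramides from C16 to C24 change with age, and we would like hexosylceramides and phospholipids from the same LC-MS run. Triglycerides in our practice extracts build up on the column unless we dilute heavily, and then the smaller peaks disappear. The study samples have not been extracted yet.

Remove the fat with a single hexane/methanol partition, and hold the water in the methanol at 2%. That number will matter most for your ceramides.

You may be tempted by 95% methanol, and your phospholipids and hexosylceramides would look fine in it. However, ceramides would give less than half the signal they give with water-free methanol, compared with roughly three quarters at 2% water. Expect this across your chain-length range, C16 included. Leaving water out altogether lets fat carry over, whereas 2% is enough to clear most triglycerides and cholesteryl esters.

1. Spike each sample before extraction with a standard for every class, including deuterated ceramide. This corrects partition losses, though it does nothing for detection limits.
2. Extract the lipids and dry them completely, since leftover water would alter the mixture.
3. Prepare one batch of solvent by bringing 1.00 mL of water to 50.0 mL with anhydrous methanol.
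4. Give each tube 1 mL of this and 2 mL of hexane. Vortex for 30 seconds three times, and spin for five minutes.
5. Save the top layer separately, and evaporate the bottom layer under nitrogen at 30°C.
6. Redissolve the residue and dilute it less than before. This can more than repay the ceramide you lose.

The fractions I quoted are approximate and relative, so absolute recovery may be lower. Before using the study samples, run your pool in triplicate with 0%, 2% and 5% water. Calculate f = M/(M + H) for each class from the amounts in methanol (M) and hexane (H), correcting for dilution and response. Check that labeled and endogenous lipids divide alike, and keep the lowest water content that protects your column.

Should you need more ceramide, re-extract the saved hexane with fresh methanol phase. In theory, n equal extractions recover 1 − (1 − f)^n, but measure the triglyceride again afterward.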